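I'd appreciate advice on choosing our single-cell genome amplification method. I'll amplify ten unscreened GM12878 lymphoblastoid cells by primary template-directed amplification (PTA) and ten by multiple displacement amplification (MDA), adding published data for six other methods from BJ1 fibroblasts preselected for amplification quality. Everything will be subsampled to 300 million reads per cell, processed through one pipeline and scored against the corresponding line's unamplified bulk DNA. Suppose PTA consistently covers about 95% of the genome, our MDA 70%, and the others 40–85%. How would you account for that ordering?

Your cleanest comparison is PTA against your own MDA, since the cell line, handling, depth and pipeline are shared. The published samples could differ because of cell type or laboratory, but both lines are essentially diploid, and scoring each against its own bulk DNA removes most line-specific effects. Preselection also favours the published methods, so it should narrow the lead of your unscreened PTA cells. Handling differences could swap closely ranked methods, but are unlikely to explain a consistent lead of ten points or more.

I would attribute the ordering mainly to amplification chemistry. In MDA, phi29 makes long products that immediately become templates, so regions primed early run away exponentially and consume reads while others drop out. PTA adds terminators that keep products short and poorly reamplified, directing more copying to the original genome and making amplification nearly linear. At 300 million reads, roughly 10–15-fold depth for typical read lengths, that evenness translates directly into breadth. The other methods lose coverage to varying degrees through exponential bias, selective priming or inefficient conversion of the template.

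On those results, choose PTA for genome coverage, and treat the finer ranking of your MDA among the six published methods as approximate.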